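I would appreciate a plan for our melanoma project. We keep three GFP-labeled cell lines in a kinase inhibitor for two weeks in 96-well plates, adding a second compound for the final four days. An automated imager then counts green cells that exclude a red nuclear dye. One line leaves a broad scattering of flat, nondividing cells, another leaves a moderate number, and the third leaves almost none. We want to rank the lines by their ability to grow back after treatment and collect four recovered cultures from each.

Rank the lines by the fraction of independently treated wells that regrow after washout. Your imager reports intact membranes and retained protein, both of which can outlast the ability to divide. The well full of flat cells may never recover, while a nearly empty well may hold a few cells that can fill it.

1. Pilot every line, dose and schedule, with perhaps twelve wells each and kinase-inhibitor-only controls. Repeat on separate days. Keep the well size and seeding density you will use later, since these affect recovery.
2. Wash gently and record absolute viable counts. Normalizing each line to its own control hides differences in baseline survival.
3. Set a deadline, such as day 28, and define regrowth beforehand as a sustained increase in cell number. Feed the wells regularly and image them weekly.
4. Calculate p as wells regrown divided by wells treated, with a binomial interval, such as the Wilson interval. Use these estimates for your ranking, allowing for their uncertainty.
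5. Confirm that the controls regrow and that positive wells survive passage. Keep negative wells beyond the deadline to catch slow recovery, and describe them as showing no regrowth by a stated day.
6. For the collection run, choose the smallest n for which P[Binomial(n, p) ≥ 4] reaches your required confidence. If p were 0.3, you would need 21 wells for 90% confidence. Simply dividing four by p suggests 14 wells, which would leave you short about a third of the time. Repeat the calculation with a lower p to see your risk.

Do not borrow recovery rates from other cells or drugs. Staining and regrowth agree under some treatments, and only the pilot will show whether yours is among them.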